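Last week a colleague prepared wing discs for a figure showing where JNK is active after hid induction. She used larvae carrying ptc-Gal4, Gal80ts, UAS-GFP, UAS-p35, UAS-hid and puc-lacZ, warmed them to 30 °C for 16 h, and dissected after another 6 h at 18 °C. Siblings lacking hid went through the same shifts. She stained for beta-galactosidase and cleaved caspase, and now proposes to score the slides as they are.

Her preparation is sound, and she should score it. The point to check with an overnight pulse is whether the cells can complete apoptosis. When they can, those far along lose the reporter, probably through the death process itself, and the images misleadingly suggest that only survivors respond. The remedy then is to shorten the pulse to about 6 h while keeping about 6 h of recovery.

Her cross includes UAS-p35, which blocks the effector caspases in the same cells that express hid. These undead cells keep expressing the reporter, so a shorter pulse would have no lost signal to restore. The 22 h since the first shift also comfortably covers the delay before lacZ appears.

She can finish in the usual way.

1. She should image both genotypes with the same unsaturated settings, taking stacks through the whole epithelium.
2. She should trace the ptc stripe from GFP, which lasts through recovery, before looking at the reporter channel.
3. She should take the baseline from the matching region in the siblings, leaving out the normal puc expression near the stalk.
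4. She should score reporter signal inside and outside the stripe in discs from several larvae, and choose a representative disc for the figure.
5. She should record caspase staining separately. Cells protected by p35 can still stain, so the legend should avoid calling them dying cells.

The legend should also give the genotype and schedule. Signal within the stripe may reflect each cell's own Hid and does not demonstrate signaling between neighbors. With that wording, the figure will be a valid map of reporter activity in discs containing undead cells, and no repeat with different timing is needed.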